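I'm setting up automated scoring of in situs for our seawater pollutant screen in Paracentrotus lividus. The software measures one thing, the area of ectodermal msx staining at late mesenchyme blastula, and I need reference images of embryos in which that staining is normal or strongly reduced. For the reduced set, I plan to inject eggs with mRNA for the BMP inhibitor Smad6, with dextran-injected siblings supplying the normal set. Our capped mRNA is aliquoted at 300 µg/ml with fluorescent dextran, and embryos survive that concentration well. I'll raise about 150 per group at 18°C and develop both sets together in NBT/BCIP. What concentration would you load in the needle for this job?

These embryos are needed to supply pictures of normal and strongly reduced msx staining, so the dose only has to yield enough convincing examples. Dorsal ectodermal msx depends on BMP signaling, and Smad6 made from mRNA injected into the egg should be present before that signaling begins. Good survival at 300 µg/ml shows that the dose is tolerated, although it does not establish how strongly it inhibits.

The software will actually measure the area dark enough to pass a threshold. That depends on development time, viewing angle and background as well as on msx. Developing both sets together removes most of the timing difference, provided the reaction stops before weak residual expression darkens into a full patch. Viewing angle can shrink a one-sided domain, but 150 embryos per group should leave enough comparable views.

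The dextran makes no purple precipitate itself. Fluorescein dextran could matter with anti-fluorescein detection, but should be invisible to the usual digoxigenin system. Larval pigment should not yet be a serious source of dark pixels. Any staining in underlying mesenchyme could add to the projected area, though it should be small beside a normal ectodermal domain.

Delayed or sick embryos could also show little msx. Good survival makes widespread damage less likely, and ingressed primary mesenchyme gives a staging landmark that should persist when BMP is inhibited. Dextran alone does not control for nonspecific effects of RNA, but no mechanistic claim rests on these images.

Partial inhibition is the likeliest shortcoming, since injection volumes vary. Even a third of the embryos responding strongly would give dozens of references. Diluting would risk losing those, while going higher would mean concentrating or remaking the stock, with unknown toxicity and no evidence yet of need.

I would load the aliquots undiluted at 300 µg/ml. I would fix only fluorescent, healthy embryos at the matching stage, and admit images to the reduced set only after confirming the loss of staining by eye against siblings. I am fairly confident this will provide enough references, though I would not expect every injected embryo to qualify.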